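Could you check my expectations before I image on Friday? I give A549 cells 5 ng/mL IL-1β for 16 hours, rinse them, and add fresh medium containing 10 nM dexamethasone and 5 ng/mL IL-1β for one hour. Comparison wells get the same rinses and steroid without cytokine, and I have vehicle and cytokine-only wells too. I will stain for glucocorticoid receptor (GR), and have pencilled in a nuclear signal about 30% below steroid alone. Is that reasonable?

Keep your estimate and run the experiment as written. Roughly 70% of the steroid-only nuclear signal is a sensible expectation for this schedule.

That figure would be misleading if the final hour were spent in steroid alone. IL-1β appears to need both hours of prior exposure and continued signaling to hold nuclear GR down, so removing it at the challenge can bring the signal back to about the control level. Your challenge medium contains IL-1β at the full dose, so both conditions are met and the usual comparison answers your question.

For each independent experiment, calculate 100 × nuclear intensity with cytokine and steroid / nuclear intensity with steroid alone. Report the mean and confidence interval across experiments. Use the vehicle wells to confirm that dexamethasone moved GR into the nucleus, and the cytokine-only wells to check for a baseline shift. Record cytoplasmic and total GR as well, since receptor loss could contribute to dimmer nuclei. The expected size rests on limited evidence, so let your own replicates refine it.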